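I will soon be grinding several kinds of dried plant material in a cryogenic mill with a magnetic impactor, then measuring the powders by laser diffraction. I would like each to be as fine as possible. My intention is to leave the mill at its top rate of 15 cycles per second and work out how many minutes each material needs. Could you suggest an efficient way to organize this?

Particle size can stall at a level set by the rate. Dried ginseng in a SPEX 6875D stays about twice as coarse at 15 cycles per second as at 10, despite extra grinding. Your materials may have other optima, so compare rates first. For each, mill equal loads at 8, 10, 12 and 15 for four 3-minute cycles, at least twice in mixed order, and size them identically. Leave 15 only if the finest rate wins by more than the repeat spread. Then use the shortest duration that reaches the plateau at your chosen rate.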